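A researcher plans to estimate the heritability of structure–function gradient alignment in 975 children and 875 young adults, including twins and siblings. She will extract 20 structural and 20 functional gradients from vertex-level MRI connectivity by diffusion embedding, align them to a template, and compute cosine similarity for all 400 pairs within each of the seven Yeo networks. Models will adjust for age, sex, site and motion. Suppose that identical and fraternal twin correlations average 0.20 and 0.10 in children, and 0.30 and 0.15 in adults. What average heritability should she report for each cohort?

I start with genetic differences in wiring and activity, which reach the scanner mixed with motion and momentary state. Connectivity estimation misses some tracts, and keeping 20 gradients discards finer structure. Gradients with similar eigenvalues can flip, swap or mix, moving signal between pairs. Template alignment recovers much of that, and cosine similarity then discards amplitude. Adjustment removes average age, sex, site and motion effects, leaving the variation that the twins are compared on.

Where does the remaining noise go? It mostly differs between co-twins, so it lowers both correlations and counts as unique environment. That leaves the heritability of the measured trait valid, but could affect the cohort comparison. Reliability in children would need to be about two-thirds of that in adults to explain the whole gap, which I find possible.

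Could shared artefacts be inflating the resemblance instead? Anything shared equally by both twin types cancels when I subtract their correlations. It would also lift the fraternal correlation above half the identical one, and I see exactly half in both cohorts. Finally, Falconer's formula is linear, so averaging over the 2,800 measures loses nothing from the mean.

I get 2 × (0.20 − 0.10) for children and 2 × (0.30 − 0.15) for adults, so she should report average heritabilities of about 0.20 and 0.30, respectively, with shared environment near zero. These describe alignment as measured, and she would need reliability estimates before attributing the gap to development.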